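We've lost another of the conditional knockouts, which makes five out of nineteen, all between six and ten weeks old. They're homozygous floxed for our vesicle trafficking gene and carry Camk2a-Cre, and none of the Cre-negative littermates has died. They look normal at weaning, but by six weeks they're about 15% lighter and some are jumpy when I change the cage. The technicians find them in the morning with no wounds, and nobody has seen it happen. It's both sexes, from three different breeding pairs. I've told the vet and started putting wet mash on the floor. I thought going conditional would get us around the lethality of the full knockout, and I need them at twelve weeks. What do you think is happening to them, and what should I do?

My best bet is fatal seizures. Camk2a-Cre deletes in forebrain from about the third week, which fits the timing, jumpiness and sudden deaths. Poor feeding may contribute.

1. Record infrared video around the clock, since convulsions ending in hindlimb extension would settle it. Use EEG if that's inconclusive.
2. Keep the mash, weigh daily, handle quietly, and agree humane endpoints and possible anticonvulsant treatment with the vet.
3. Have carcasses refrigerated for necropsy, including teeth and a check for hydrocephalus.
4. Genotype ear DNA for the deleted allele, since germline recombination can produce flox/null mice. Pass Cre through females.

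Twelve-week survivors may be your mildest cases, so consider an earlier endpoint. If the age is essential, use Camk2a-CreERT2 with adult tamoxifen, or local AAV-Cre.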